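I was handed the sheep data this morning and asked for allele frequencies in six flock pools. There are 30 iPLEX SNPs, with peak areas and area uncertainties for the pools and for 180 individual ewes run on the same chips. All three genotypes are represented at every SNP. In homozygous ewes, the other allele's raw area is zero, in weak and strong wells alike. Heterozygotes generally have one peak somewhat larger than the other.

I will use raw areas with the ordinary heterozygote correction. Subtracting uncertainties helps when absent alleles pick up spurious area and scatter homozygotes inward, and calibrating on three genotype means matters when homozygotes sit away from 0 and 1. Here the absent allele reads zero, so my homozygotes already occupy the endpoints, and subtraction could only cost me faint real peaks.

That leaves unequal allele response. For each SNP, I will take k as the mean A/B area ratio in heterozygotes, then report each pool's B frequency as kB/(A + kB).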